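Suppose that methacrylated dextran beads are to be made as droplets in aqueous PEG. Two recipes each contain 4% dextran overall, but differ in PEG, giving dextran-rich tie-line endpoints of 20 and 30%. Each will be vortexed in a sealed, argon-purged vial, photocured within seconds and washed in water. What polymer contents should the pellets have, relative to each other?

Oxygen inhibition is the usual concern in such a cure, but the argon deals with it. More troublesome is the use of an equilibrium diagram for a freshly disturbed mixture. Stirring can blur the difference between phases that share a solvent, and rapid solidification may preserve the blur.

Vortexing could thus draw both sets of droplets toward the same 4% dextran. The pellets may differ far less than the endpoints imply, leaving two supposed grades of bead that are really one.

In PEG microgels vortexed in dextran and cured immediately, pellet content varies roughly linearly with overall PEG instead of following the endpoint, probably through partial homogenization. For dextran beads this is only a suspicion, which the planned pair can test. Cure both after the same short delay, swell and pack them identically, and measure polymer mass per wet mass. If they track the endpoints, the process may be near equilibrium. If they match, vary overall dextran at least twofold within the two-phase region, and choose recipes from the measured calibration.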